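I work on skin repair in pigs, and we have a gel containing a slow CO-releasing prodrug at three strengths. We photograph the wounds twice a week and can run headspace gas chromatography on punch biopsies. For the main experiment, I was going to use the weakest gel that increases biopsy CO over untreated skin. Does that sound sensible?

Choose the strength by healing and tolerability. Wounds generate their own CO as heme breaks down, and variation in that background can conceal what an effective gel adds. Randomize each strength against matching CO-depleted gel and compare closure rates, clustering wounds by pig. Decide now what improvement matters, then take the weakest tolerated gel that achieves it with a 95% confidence interval excluding no benefit. Confirm by histology. Little is established for pig skin, so let biopsy CO influence selection only once you have shown that it tracks healing.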